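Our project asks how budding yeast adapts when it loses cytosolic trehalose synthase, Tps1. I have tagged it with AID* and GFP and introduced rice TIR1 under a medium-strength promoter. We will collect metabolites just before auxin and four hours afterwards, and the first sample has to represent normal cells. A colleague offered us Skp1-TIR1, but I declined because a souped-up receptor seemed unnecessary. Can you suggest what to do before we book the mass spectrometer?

Take up your colleague's offer. You would expect tethered Skp1 to make a more aggressive receptor, as it does in fission yeast, yet in S. cerevisiae the fusion tends to be slower and less leaky. Plain TIR1 can remove about a third of a target without auxin, which would compromise your first sample. The fusion should preserve it and remove most cytosolic protein in about three hours.

Put the same tagged Tps1 alongside each receptor, with matched promoters, and keep a receptor-free version. From background-subtracted fluorescence without auxin, calculate leak = 1 − F(receptor)/F(no receptor).

Next, give all three strains 1 mM NAA in early log phase and track F(t)/F(0) for four hours. NAA can lower GFP signal slightly by itself, which the receptor-free culture will reveal. Choose the least leaky strain that is depleted by harvest. This pilot matters because the ranking has only narrow support from reporters.

Finally, compare Tps1 abundance and trehalose in untreated tagged and untagged cells. Even with the fusion, the tag may alter metabolism while growth looks normal.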